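An RNA biochemist would naturally assume that the harsh detergent Empigen strips away any protein not directly touching RNA. Yet the exon junction complex, a protein assembly deposited during splicing, locks around its RNA. Even an indirectly attached subunit still brings that RNA down when captured.

A zoologist might likewise write off spiders kept for years in 95% ethanol at room temperature. They can yield thousands of coding sequences, probably because dehydration slows RNA decay and overlapping fragments suffice. In both cases, the measurement needs only something small that outlasts the treatment.

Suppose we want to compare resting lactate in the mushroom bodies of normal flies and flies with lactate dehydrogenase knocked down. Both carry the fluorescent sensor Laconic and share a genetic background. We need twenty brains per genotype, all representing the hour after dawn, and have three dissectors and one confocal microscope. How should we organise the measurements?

The schedule calls for preserving specimens, which sounds fatal to the measurement. But a readout can outlive its source when it depends on one durable part. Here fixative is the harsh treatment, and that part is possibly the sensor's shape, held after lactate has escaped. Insisting on live imaging would needlessly spread the work over many mornings.

Laconic, like the pyruvate sensor Pyronic, still reports relative resting differences after brief cold fixation. Dissect in PBS with short, equal delays, fix in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes, and mount identically. Confirm that bathing fresh brains in 40 mM lactate before fixation lowers the YFP/CFP ratio. Then measure each lobe separately, expecting the knockdown to raise the ratio in the γ lobes, meaning less lactate.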